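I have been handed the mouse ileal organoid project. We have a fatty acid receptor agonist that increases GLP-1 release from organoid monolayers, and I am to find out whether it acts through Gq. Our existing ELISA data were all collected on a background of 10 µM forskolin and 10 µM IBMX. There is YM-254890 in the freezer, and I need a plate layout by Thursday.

First I must test each candidate stimulus with and without YM, leaving out the agonist. In GLUTag cells, even 100 nM YM suppresses forskolin/IBMX-evoked secretion by itself. If organoids behave similarly, I could mistake that drop for blockade of my receptor. Release evoked by 300 nM phorbol ester PMA, which acts downstream of Gq, is spared in that line, so PMA is my leading candidate. That evidence may not transfer to organoids. I will pilot both, keep a stimulus that YM spares, and confirm that the agonist still works on it.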